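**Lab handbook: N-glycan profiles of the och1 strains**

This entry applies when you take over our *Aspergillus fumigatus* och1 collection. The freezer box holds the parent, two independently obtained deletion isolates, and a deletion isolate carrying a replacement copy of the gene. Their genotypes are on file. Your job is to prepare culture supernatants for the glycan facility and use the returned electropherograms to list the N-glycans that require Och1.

1. **Grow every strain in both Sabouraud broth and minimal medium.** This step decides the outcome. The parent makes detectable Och1-dependent glycans in Sabouraud but resembles the mutants in minimal medium, so the cleaner medium alone would give a false negative.
2. **Prepare one batch of broth.** Use 40 g glucose, 5 g pancreatic casein digest and 5 g peptone per litre, adjusted to pH 5.6. Sharing it keeps the background equal. Do not add yeast extract, which brings in mannoproteins.
3. **Check that the replacement gene has a constitutive promoter, such as *gpdA*.** Such a strain makes the products in either medium and serves as your positive control. Its levels may exceed natural ones.
4. **Incubate for three days at 37 °C, including an uninoculated flask.** Treat that flask as a sample throughout, because it reveals what the broth contributes. The time and temperature work but have not been optimised.
5. **Submit total secreted protein.** A gel of a single enzyme can miss the change.
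6. **Request Man5GlcNAc2 to Man9GlcNAc2 standards and a long run.** The main peaks should be these cores, most with one galactofuranose. Some Och1 products are larger, so a trace cropped at Man9 loses them.
7. **Score each additional peak.** List it only if it occurs in the parent and complemented strain and is absent from the mutants and blank. This excludes both broth components and unrelated mutations.
8. **Investigate matching traces.** If only the constitutive strain differs, Och1 works but is probably not induced, so change the medium. If no strain differs, test expression and consider whether another enzyme does the same job.
9. **Confirm outer chains by mass spectrometry and mannosidase digestion.** Peak position cannot prove composition or linkage.

The ingredient responsible is unknown, and the evidence covers only one genetic background and these two media. Keep the parallel cultures whenever you adopt a new parent strain.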